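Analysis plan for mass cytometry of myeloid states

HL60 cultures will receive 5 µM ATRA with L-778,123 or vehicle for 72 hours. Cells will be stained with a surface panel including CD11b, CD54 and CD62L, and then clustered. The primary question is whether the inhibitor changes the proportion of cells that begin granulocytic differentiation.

Marker-low clusters will not automatically count as undifferentiated, because sustained L-778,123 lowers all three markers despite strong granulocytic gene induction.

Two further datasets will govern interpretation. Day 3 RT-qPCR will quantify ITGAM, ITGB2 and JAML against untreated, drug-only and ATRA plus vehicle samples. Another arm will have both agents removed at 24 hours, with Day 3 staining and burst compared against a matched ATRA-only pulse. This schedule allows markers and burst to develop but leaves nuclei unlobulated, so morphology will be analyzed independently. Induced transcripts with recovery will be reported as an active program with reversibly suppressed markers and burst.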